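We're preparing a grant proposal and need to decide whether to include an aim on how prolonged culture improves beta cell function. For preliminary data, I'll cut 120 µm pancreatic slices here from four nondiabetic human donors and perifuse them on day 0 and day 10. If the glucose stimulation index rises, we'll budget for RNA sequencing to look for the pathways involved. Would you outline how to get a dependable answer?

Base that decision on slices rested for 24 hours after cutting. Ten-day cultures outscore freshly cut human slices, but so do slices cultured for just one day. Your comparison would probably show a rise even if prolonged culture added nothing, and you could build an entire aim on the timing of the baseline.

First, allocate each donor's slices to replicate chambers for day 1 and day 10. A 24-hour rest raises the index, although the best length of rest remains open.

Second, culture both sets alike. I would begin at 30 °C in 21% oxygen, with a maximum of three slices and 1 mL of medium in each coated 35 mm gas-permeable perfluorocarbon dish. Medium with 5.5 mM glucose, soybean trypsin inhibitor at 100 µg/mL, and aprotinin and chymostatin at 10 µg/mL each is workable, renewed every 8–12 hours. These are long-term culture conditions without a proven benefit for overnight recovery, and you may not need the special dishes.

Third, precede each stimulation with 60–90 minutes in 3 mM glucose Krebs buffer at 37 °C and then 90 minutes of flushing. Keep the rest as well, since this washout doesn't appear to do the same job.

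Fourth, compare day 10 with day 1 separately for each donor, as differences between people are large. Plot absolute basal and stimulated insulin next to the index. A higher ratio produced only by falling basal release is weak support for stronger secretion.

In the proposal, don't describe the first-day rise as recovery from stress. That is untested, and declining insulin leakage from injured cells could also explain it. Which day better reflects the donor's own secretion is likewise unresolved.

Include the sequencing aim if day 10 consistently exceeds the rested baseline in both the index and release above basal. Otherwise, put that budget elsewhere.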